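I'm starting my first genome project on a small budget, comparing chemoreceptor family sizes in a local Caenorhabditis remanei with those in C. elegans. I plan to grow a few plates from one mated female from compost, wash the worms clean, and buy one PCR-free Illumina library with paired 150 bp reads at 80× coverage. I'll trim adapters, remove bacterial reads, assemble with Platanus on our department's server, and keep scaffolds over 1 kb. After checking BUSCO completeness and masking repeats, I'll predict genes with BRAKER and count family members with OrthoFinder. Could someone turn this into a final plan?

The main risk is that your assembly will count alleles as extra genes. Unlike C. elegans, C. remanei outcrosses and is very diverse, and one mated female founds a culture with four copies of each autosome, or more if she had several mates. If these differ at roughly 3% of sites, only about 40% of 32-base stretches will match between any two, and your 80× becomes about 20× per haplotype in divergent regions. Platanus tolerates heterozygosity, but I doubt it will merge that mixture consistently.

Against roughly 1,300 chemoreceptor genes in C. elegans, assembling just a fifth of yours twice would add about 260, easily as large as the difference you hope to find. OrthoFinder would treat them as paralogs, and many would survive the 1 kb cutoff. BUSCO could understate the problem because conserved genes merge most readily.

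Bacteria worry me less, since even losing a quarter of the reads leaves 60×. Inbreeding would help, but it takes months, often kills lines, and can leave substantial heterozygosity. Read depth offers a cheaper remedy, because separated alleles share one locus's coverage, whereas true duplicates each receive a full share.

Keep your culture, library and pipeline, but base family sizes on depth. Map the reads back, retaining one placement per read even when ambiguous, and weight each receptor model by its coding depth divided by that of well-merged, single-copy autosomal genes. Sum those weights within families, scaling partial models by their fraction of full length, so that two alleles at 40× count as one gene at 80×. Also run public C. elegans reads of similar length and coverage through the same steps and use that as your comparator, since its curated annotation includes receptors that BRAKER may miss.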